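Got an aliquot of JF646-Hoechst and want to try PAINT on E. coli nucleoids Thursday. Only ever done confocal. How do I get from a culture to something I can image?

Fix the cells, stick them to a coverslip, permeabilise them and image with very dilute dye left in the buffer. Molecules appear as spots when they briefly bind DNA, so there is no final wash and no need for a blinking buffer.

Grow cells to an OD600 of about 0.3 to 0.5. Add methanol-free formaldehyde to 2% and glutaraldehyde to 0.05% directly to the culture, since spinning live cells can alter the nucleoid. Leave for 30 minutes at room temperature, then wash three times in PBS, including a quench in 50 mM ammonium chloride. You can do this on Wednesday and refrigerate them.

Coat a clean #1.5 glass chamber with 0.01% poly-L-lysine for 15 minutes, rinse and dry. Let concentrated cells settle for 30 minutes and rinse off loose ones. Permeabilise with 0.5% Triton X-100 in PBS for 30 to 60 minutes and wash well. Add roughly 100 nm gold or TetraSpeck beads for drift correction, aiming for three to five per field, then freshly diluted dye at about 500 pM. PBS will do for a first try, but the spots are brighter in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA.

You need a TIRF or single-molecule microscope with a 1.4 NA or higher oil objective and an EMCCD or sCMOS camera, so book that and some help with alignment. Use 640 nm excitation at around 1 to 2 kW/cm² in HILO, with the beam tilted just short of TIRF. Focus at mid-cell, engage the focus lock and collect 20,000 to 40,000 frames at 30 to 50 ms.

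Check a short movie first, looking for about one spot per cell per frame or fewer. If spots overlap or nucleoids glow continuously, dilute the dye. If they are rare, go up to 1 or 2 nM. Preparing several wells makes this easy, and a dye-free one shows your background. Fit and drift-correct in ThunderSTORM or Picasso, and check a spare well with ordinary DAPI beforehand to confirm that the nucleoids survived fixation.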